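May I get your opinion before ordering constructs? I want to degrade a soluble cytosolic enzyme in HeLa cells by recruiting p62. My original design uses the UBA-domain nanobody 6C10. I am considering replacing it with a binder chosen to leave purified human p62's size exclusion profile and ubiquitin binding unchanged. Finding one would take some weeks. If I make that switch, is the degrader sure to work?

Check assembly first, by running p62 with each candidate on size exclusion, keeping every fraction, and looking on gels for intact, binder-bound p62 in the void. 6C10 breaks up the oligomers despite binding far from their PB1 contacts. Its degraders can clear mitochondria yet miss soluble cargo, probably through lost assembly, though possibly through blocked ubiquitin binding.

No, the switch isn't sure to work, but it is the first thing to try. Choose a binder that preserves both functions, and test it on your enzyme alongside p62 fused directly to your targeting module.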